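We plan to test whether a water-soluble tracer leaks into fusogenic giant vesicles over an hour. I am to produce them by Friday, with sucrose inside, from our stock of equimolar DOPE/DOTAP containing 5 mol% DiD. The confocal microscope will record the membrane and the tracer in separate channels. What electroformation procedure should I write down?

One molecule in twenty is there to outline the membrane, but it also has to fit into it. At such levels a marker can reshape what it marks, so a temperature that keeps the main lipids melted need not keep them in separable sheets.

With this stock, the DiD encourages nonlamellar connections at room temperature and above, and those probably hold the film together. Ordinary swelling would give me no compartments to test. Plasma and extra voltage would add only a few multivesicular clumps.

I will therefore electroform cold, where the mixture is lamellar with its dye in it. That means plasma-cleaned slides, 150 mM sucrose and three hours at 3 ± 1 °C, with trial runs to find how far above the DOPC amplitude to go. If nothing sinks in matched glucose, my first check will be the actual temperature of the chamber during swelling.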